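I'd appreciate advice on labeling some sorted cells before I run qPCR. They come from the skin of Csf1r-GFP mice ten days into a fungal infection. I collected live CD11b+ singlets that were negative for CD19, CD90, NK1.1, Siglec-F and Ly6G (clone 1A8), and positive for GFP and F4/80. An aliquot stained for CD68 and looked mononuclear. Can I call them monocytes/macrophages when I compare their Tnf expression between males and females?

Yes, that label is reasonable. It becomes unsafe when cells from inflamed skin are selected on Csf1r-GFP, F4/80, CD68 and appearance alone, because a late Ly6G+ population, probably of nonmonocyte origin, can match on every count. Your sort excluded cells binding 1A8, which is specific for Ly6G, so that population has already been removed. Carry on with your planned comparison.

1. Review the routine post-sort purity check and confirm that both sexes were gated identically.
2. Extract RNA from similar cell numbers, processing male and female samples together so that batch does not track sex.
3. Run Tnf alongside stable reference genes, including no-template and no-reverse-transcriptase controls.
4. Subtract the mean reference Ct from the Tnf Ct for each mouse, and compare these values with the mouse as the replicate. If amplification efficiencies are near 100%, report fold change as 2^(−ΔΔCt).

Give the complete gate in your legend. Keep the combined term "monocytes/macrophages," since your sort does not separate those two, and apply your conclusion to the sorted population.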